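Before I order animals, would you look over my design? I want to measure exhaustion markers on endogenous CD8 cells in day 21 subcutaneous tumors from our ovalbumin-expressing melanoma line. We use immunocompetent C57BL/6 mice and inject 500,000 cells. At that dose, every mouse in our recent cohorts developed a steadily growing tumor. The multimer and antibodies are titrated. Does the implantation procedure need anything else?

Go ahead with your usual procedure. When early CD8 responses reject an antigenic line, one 200 µg intraperitoneal dose of anti-CD8 at inoculation can secure establishment, with abundant CD8 cells bearing exhaustion markers returning by about three weeks. Your tumors already grow in every mouse, so there is no loss to prevent, and depletion could alter residency or later immunotherapy responses.

Inject 500,000 cells, leave immunity intact and harvest on day 21, within humane limits. Run your panel, count CD8 cells per gram and assess function with peptide-stimulated interferon gamma.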